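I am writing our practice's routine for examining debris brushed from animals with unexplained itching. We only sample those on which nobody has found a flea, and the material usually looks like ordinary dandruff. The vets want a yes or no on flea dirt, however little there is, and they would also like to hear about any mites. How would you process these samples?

Best answer: Most people put everything in liquid paraffin, since one slide seems to answer both questions. The flaw is that one or two flea dirt fragments are easily overlooked among scale. In dogs, the slide alone may miss close to half of the positives you would get by also using wet paper.

Remove the hair and divide the dry debris equally. Spread one portion on white blotting paper with three drops of water. After ten minutes of drying, tap the back and look for reddish halos of dissolved blood. While waiting, mount the second portion in paraffin and scan the entire coverslip at ×40 total magnification for mites, eggs and dark red commas or round particles.

A single halo or typical particle means yes. Report "not detected" only when both portions are negative. Leave out bloody crusts, and check for broken skin if only the paper reacts. Support for this comes from limited clinical experience, so record the two results separately to see what each adds in your practice.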